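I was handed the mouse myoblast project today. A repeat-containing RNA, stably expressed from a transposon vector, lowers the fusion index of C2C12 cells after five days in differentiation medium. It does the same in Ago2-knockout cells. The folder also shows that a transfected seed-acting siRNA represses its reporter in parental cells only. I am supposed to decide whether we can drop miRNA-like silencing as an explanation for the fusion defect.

What does that siRNA actually tell me? It shows that a transfected guide needs Ago2, but our RNA is made continuously. Expressed shRNAs can keep working after Ago2 loss has disabled an siRNA, perhaps by loading into other Argonautes. That comes from limited human cell work, with mixed results across labs, so I need to check it in myoblasts.

I'll put two known seed-acting shRNAs and a scrambled hairpin into comparable transposon vectors, with the same selection and differentiation schedule. I'll verify expression and read seed-match reporters against the scrambled control within each genotype. Fully complementary sites would mostly test slicing, so I'll avoid them.

If both shRNAs go silent in the knockout while our RNA still blocks fusion, I have evidence against RNAi. If they keep repressing, I'll also remove Ago1 and Ago3, retest, and measure Ago4. A second myoblast line and sequencing of Argonaute-bound RNAs would follow.

Today I can report only that the defect doesn't require Ago2 here. Silencing remains possible, though unproven.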